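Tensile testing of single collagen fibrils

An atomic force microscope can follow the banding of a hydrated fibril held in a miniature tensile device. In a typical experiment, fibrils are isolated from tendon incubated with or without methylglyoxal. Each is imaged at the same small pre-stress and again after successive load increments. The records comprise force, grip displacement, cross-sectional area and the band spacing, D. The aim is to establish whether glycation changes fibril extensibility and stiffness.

Begin by comparing the spacing at pre-stress, D₀, between groups. Heavy methylglyoxal treatment can shorten it by 1–2 nm, while native fibrils in tendon gain only a little over 2 nm before the tissue yields. The familiar strain, (D − D₀)/D₀, then makes treated fibrils look more extensible even when both groups finish at identical spacings. Plain extension, D − D₀, carries the same offset.

If the shift is negligible beside control extension, use strain. Otherwise, plot force per fibril area against absolute D, and compare D at a consistently defined endpoint. With Δ denoting treated minus control, Δextension = ΔD_endpoint − ΔD₀. Give confidence intervals for all three terms, allowing for batch. Only ΔD_endpoint can establish that treated fibrils reach a longer period. Express stiffness as the maximum slope of the smoothed curve, in MPa/nm, and keep percentage strain as a secondary measure.

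The expected shift rests on limited evidence from strongly treated tendon, so measure it in the isolated fibrils, using one scanner calibration for both groups.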